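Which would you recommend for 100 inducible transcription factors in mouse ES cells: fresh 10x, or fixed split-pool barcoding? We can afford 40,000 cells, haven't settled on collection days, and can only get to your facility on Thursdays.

I'd choose fixed split-pool barcoding. You can collect whenever the biology dictates, freeze the fixed cells, and bring everything on one Thursday. The first barcoding round also labels your samples, so all time points can be processed together.

The main thing to check is that you can read which factor each cell received. Probe-based or poorly placed barcode designs can miss it, so use a barcode near the transcript's polyadenylation site, with targeted amplification compatible with the kit. Pilot a few known constructs before committing, and look for a clear assignment in most cells, ideally 70% or more.

Your budget gives 400 cells per factor before losses, and perhaps 250 after quality filtering, barcode assignment and controls. I'd therefore sequence only two time points, leaving roughly 125 cells per factor at each, enough for strong effects but not subtle ones. In serum/LIF, I'd make about 24 hours the main harvest and use day 3 for slower factors. Potent factors reshape the transcriptome within a day, and their cells then divide more slowly and die more often, so waiting selectively loses strong hits. Slower induction, other media or an interest in mature fates may call for later days, so fix on days 1, 2, 3 and 5, and confirm the choice with morphology, cell counts and marker qPCR from parallel wells. Reserve about 10% of cells for neutral constructs and an uninduced sample, split the rest between two independent inductions, and aim for 20,000 to 30,000 reads per cell.

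Washes lose a lot of cells, so fix several hundred thousand to a million per sample, within the kit's limits. Use low-binding tubes and a swinging-bucket rotor, and strain out clumps. Save a pellet each day for genomic barcode counts too, as this cheaply reveals factors that are dropping out.

Fresh 10x is better if your barcode capture is already validated on it, or if the fixed pilot assigns factors poorly. It needs less handling and usually recovers more of your input. In that case, stagger the doxycycline starts so every time point ends on a Thursday (Wednesday and Monday for days 1 and 3), hashtag the samples, and bring them on ice at over 85% viability.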